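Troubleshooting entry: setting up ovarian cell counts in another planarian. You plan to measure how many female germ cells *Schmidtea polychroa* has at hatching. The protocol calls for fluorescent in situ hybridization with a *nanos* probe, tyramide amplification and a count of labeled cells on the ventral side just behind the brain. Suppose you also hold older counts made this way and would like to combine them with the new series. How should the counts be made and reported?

Stain several hatchlings of the relevant age for both *nanos* and *piwi-1*, a marker of germ cells and neoblasts, before trusting any total. In one-day-old sexual *S. mediterranea*, about 60% of anteroventral *nanos* cells lack detectable *piwi-1* and are unlikely to be germ cells. The single-probe count there is roughly 2.5 times the double-positive count. Your species may behave similarly, so check as follows.

1. Collect confocal stacks through the whole counting region.
2. Inspect neoblasts at the same depth as the *nanos* cells. If their *piwi-1* is faint or missing, repair the staining first, since a negative cell cannot yet be interpreted.
3. Score each channel independently, and then match the calls cell by cell.
4. Divide the double-positive count by the total *nanos* count to obtain the coexpressing fraction.

If nearly all the cells carry both signals, *nanos* alone is adequate under your conditions, and the older counts can stand.

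If many lack *piwi-1*, start by counting double positives and listing *nanos*-only cells separately as unidentified. Keeping both numbers allows either group to be reinterpreted later. You can try converting the older counts by multiplying them by your coexpressing fraction, provided age and protocol match. Label the results as estimates. Do not borrow the *S. mediterranea* fraction, as overlap could vary with species and staining sensitivity.

If you also need to know what the extra cells are, add a pan-neuronal marker and a second, nonoverlapping *nanos* probe. Neuronal labeling would point toward cells of the nearby brain, while failure of the second probe would suggest nonspecific signal. If neither occurs, other somatic cells and early germ cells with very little *piwi-1* remain candidates.

Avoid making *klf4l* a replacement or a third requirement, because it misses nearly half of the female double positives in *S. mediterranea* hatchlings. Put *piwi-1* in the new series, and leave the old counts unrevised until you have measured the overlap.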